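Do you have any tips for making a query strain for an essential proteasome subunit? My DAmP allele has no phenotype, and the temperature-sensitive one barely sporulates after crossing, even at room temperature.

I'd keep the temperature-sensitive allele and cover it with the wild-type gene on a URA3 CEN plasmid. Meiosis needs the proteasome, and your allele may be partly dominant or dosage limiting. Select against the plasmid on 5-FOA after haploid selection, provided your other markers don't rely on URA3.

First, sporulate covered, uncovered and wild-type control diploids side by side at 22°C for 7 to 10 days, coming fresh from rich presporulation medium. If all are poor, suspect the medium or the S288C background. If only the control works, backcross the query and check its ploidy and growth on glycerol.

Failing that, try another allele or a C-terminal auxin degron, if the subunit tolerates tagging. Also spot the DAmP strain at 37°C or delete RPN4, since Rpn4 feedback may be masking the knockdown.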